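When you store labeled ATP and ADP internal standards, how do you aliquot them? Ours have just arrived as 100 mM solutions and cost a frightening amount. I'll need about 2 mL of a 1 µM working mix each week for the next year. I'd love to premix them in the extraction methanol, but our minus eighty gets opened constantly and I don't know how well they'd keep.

I'd store a concentrated aqueous premix in single-use aliquots and add it to methanol on the day. Neutral aqueous stocks should keep for a year at minus eighty, whereas dilute methanolic ones are more vulnerable to evaporation, adsorption and precipitation. You only need about 1 µL of each stock for the whole year, so you have plenty.

1. Mix 5 µL of each stock with 4.99 mL of cold 5 mM ammonium acetate, near pH 7, to give 100 µM each.

2. Dispense about seventy 30 µL aliquots into low-binding screw-cap tubes and snap-freeze them. Freeze the remainder as backup.

3. Split the original stocks into a few tubes each, and keep some in another freezer.

4. Each week, thaw one aliquot on ice and add 20 µL to 1.98 mL of cold extraction solvent. If you extract on several days, make more, smaller aliquots and use one per day.

Door openings matter little if the tubes are in a closed box at the back. Keep a month's supply in a separate box so that the rest stays undisturbed.

Before mixing, run each standard alone to check purity. If they carry the same label, ATP breakdown can produce your ADP standard and make sample ADP read low. Record the labeled ADP to ATP ratio now, and remake the premix if it drifts by more than about 10%.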